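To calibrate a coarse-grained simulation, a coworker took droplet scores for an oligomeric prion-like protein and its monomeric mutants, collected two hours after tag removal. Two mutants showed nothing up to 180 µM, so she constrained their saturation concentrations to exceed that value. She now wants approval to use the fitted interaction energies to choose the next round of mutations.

Hold the predictions and remove those two constraints. Such mutants can spend 10–12 hours fully cleaved and clear before condensing, so their thresholds need not exceed 180 µM. The fit may be converting slow onset into exaggerated energy penalties, which would distort the mutation choices.

Remeasure the parent and mutants in sealed, temperature-controlled chambers, using one common endpoint no earlier than 12 hours. That figure is only a provisional guide, so verify that the boundaries hold at 24 hours, and allow longer if they move. Then refit, treating the late thresholds as apparent values.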